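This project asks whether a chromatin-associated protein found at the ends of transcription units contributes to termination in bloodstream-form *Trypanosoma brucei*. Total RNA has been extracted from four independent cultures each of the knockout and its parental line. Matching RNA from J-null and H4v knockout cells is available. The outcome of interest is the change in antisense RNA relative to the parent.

**Libraries.** Every sample will supply two stranded libraries, one oligo(dT)-selected and one rRNA-depleted with random priming. Either alone could give a false negative. Depletion detects the widespread increase typical of H4v loss, whereas selection detects the boundary peaks typical of J loss. Those peaks are probably obscured by depletion's roughly 10–100-fold higher antisense baseline.

**Quantification.** We will count strands separately in 5 kb windows advancing by 1 kb, defining antisense by unit direction. Knockout-to-parent ratios will use reads per million mapped reads within each library type. We will avoid scaling to total antisense, which would erase a uniform rise.

**Endpoints.** Termination-site peaks and whole-unit increases will be scored separately.

**Controls.** J-null RNA should show poly(A) peaks, and H4v knockout RNA should show up to a doubling in depleted libraries. Because these expectations rest on limited evidence, we will measure our own parental background in both preparations. We will also verify stable sense coverage.

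**Interpretation.** We will report no detectable defect only if both preparations are negative and both controls respond. Attributing changes to readthrough will require nascent RNA.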